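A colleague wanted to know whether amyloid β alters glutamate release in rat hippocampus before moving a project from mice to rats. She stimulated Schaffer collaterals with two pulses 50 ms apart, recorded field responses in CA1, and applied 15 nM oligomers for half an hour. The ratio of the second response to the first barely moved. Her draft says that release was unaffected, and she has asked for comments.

The draft should say that an unchanged ratio does not exclude altered release. Low oligomer doses like hers can increase release, while higher ones can reduce it, and her recording sees either only through AMPA receptors.

The most useful addition is FM1-43 imaging, which bypasses those receptors. She should load terminals with dye, apply oligomers or vehicle, and compare unloading under identical stimulation. Faster unloading supports increased release and should outweigh a flat ratio.

An increase might be hidden if oligomers desensitize receptors at rest, leaving less for the first pulse to desensitize and pushing the ratio upward. That explanation is unreplicated, and labs disagree on whether desensitization normally lowers the ratio, so she needs to check her own rat slices.

For support, she can repeat both treatments in 100 µM cyclothiazide to block desensitization, matching solvent and timing and allowing at least 10 minutes before baseline. Because this drug can itself alter release, she should measure its effect against time-matched slices without it. A falling ratio with a growing first response, relative to vehicle, would support an increase.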